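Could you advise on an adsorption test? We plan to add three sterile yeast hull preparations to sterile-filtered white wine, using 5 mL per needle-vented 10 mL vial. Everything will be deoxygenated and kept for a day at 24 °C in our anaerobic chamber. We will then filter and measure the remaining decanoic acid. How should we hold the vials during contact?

Hulls carrying bound acid into the assay would be the usual concern, but your final filtration removes them.

Small vented volumes do make me pause, because motion speeds their exchange with the surrounding gas. In fermenting must, shaking can worsen replicate agreement and, at 3 mL, send acetaldehyde and acetic acid far above wine levels, probably through oxygen uptake. Reports are mixed, so for fermentations I would have you pilot static 5 mL vials against shaken ones.

However, that problem involves yeast metabolism and a supply of air. You have no living cells, and your needles open into an oxygen-free chamber. Put the vials on a shaker, fast enough to keep the hulls suspended.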